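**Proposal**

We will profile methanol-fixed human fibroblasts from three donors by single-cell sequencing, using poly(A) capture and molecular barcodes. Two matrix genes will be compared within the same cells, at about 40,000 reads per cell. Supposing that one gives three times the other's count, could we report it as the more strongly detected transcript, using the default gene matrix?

**Review**

Unequal depth between cells is no obstacle, since both genes are counted in the same ones.

Comparing different genes does raise the question of whether their detectors work equally well. In the fixed-cell assay 10x Flex, each total sums about three probe pairs, which can differ over a hundredfold. A threefold gap there might merely reflect one working probe against three, so one inspects probe means and considers averaging only the stronger probes.

That problem requires gene-specific probes, and this proposal captures transcripts by their poly(A) tails. There are no probe contributions to inspect or discard. Use the default matrix, normalise as usual, and show the comparison for each donor. Your wording is justified, since it makes no claim about absolute abundance.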